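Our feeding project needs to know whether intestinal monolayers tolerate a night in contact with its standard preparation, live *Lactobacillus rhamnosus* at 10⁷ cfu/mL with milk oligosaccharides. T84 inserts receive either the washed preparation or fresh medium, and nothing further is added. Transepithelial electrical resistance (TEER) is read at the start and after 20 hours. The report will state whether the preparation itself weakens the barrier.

1. Keep the standard dose. Titrating tenfold around 10⁵ cfu/mL matters when testing protection against a toxin, because heavy inocula can look harmless yet fail under challenge. These inserts receive no challenge, and tolerance of this dose is the whole question.
2. Divide each final TEER by its baseline, since inserts start at different resistances.
3. Compare treated inserts with medium controls across independent runs, which accounts for overnight drift.
4. If the ratios agree and viability is normal, report that unchallenged monolayers tolerate the preparation, because that is what was tested.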